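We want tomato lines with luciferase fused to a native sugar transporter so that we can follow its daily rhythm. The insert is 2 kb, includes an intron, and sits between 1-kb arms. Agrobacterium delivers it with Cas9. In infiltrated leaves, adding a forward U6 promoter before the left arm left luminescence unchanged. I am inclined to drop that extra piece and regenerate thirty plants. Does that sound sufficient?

The usual approach is to try one forward promoter and return to the plain donor if nothing improves. Its flaw is that the null result covers only that position and orientation. U6 at the opposite end may give a severalfold gain, while a plain donor can leave you with no lines after months of culture.

Make a third construct with U6 beyond the right arm, pointing back into the insert. All three modules need flanking guide sites for release from the T-DNA. Infiltrate them side by side with the same Cas9 and guides, read luminescence at two days, and express it relative to the plain donor. Do this independently at least three times, because the favored end is poorly established and could differ in tomato. Transform with the winner, or with the right-end version if screening proves impossible.

Thirty plants is probably too few. A 95% chance of at least one event takes ln(0.05)/ln(1−p) plants, or about 100 if you assume p is 3%. Sequence both junctions from outside the arms, then verify full-length insertion and segregation.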